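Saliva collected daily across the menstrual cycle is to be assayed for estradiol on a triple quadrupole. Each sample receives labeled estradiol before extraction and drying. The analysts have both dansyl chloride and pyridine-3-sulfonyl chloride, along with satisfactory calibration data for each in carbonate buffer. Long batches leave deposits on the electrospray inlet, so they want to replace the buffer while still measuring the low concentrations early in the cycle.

Start by writing the product area as S = m × f × g, where m is the extracted amount, f is the fraction converted and g is the response per amount of derivative. The labeled standard has essentially the same f and g. Dividing by its area removes both, so correct concentrations say little about conversion. Yet at constant noise, the smallest quantifiable amount is proportional to 1/(f × g).

The base matters through f. Expect 4-dimethylaminopyridine (DMAP), the conventional catalyst, to reduce f by about a third with dansyl chloride and by more than half with pyridine-3-sulfonyl chloride. The latter more than doubles the limit. Quinuclidine should hold f at the carbonate level, possibly because it deprotonates the phenol more readily than DMAP does. The procedure follows from these terms.

1. To keep f high, add the sulfonyl chloride and quinuclidine free base in acetonitrile to the dry residue. Provide base for the HCl generated and an additional equivalent for a hydrochloride reagent.
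2. Heat for 15 minutes at 60 °C. This suits dansylation but needs checking for the pyridine reagent.
3. Vary base concentration and time in replicate spiked saliva extracts until S is flat.
4. Since a flat S can still mean low f, derivatize the same m in carbonate buffer. Desalt both sets identically.
5. Compute 100 × S(quinuclidine)/S(carbonate) from absolute areas. With m and g equal, this is the relative yield, and the goal is about 100%.
6. Test g by infusing preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time indicates suppression.
7. Divert early-eluting base to waste and determine the quantification limit in saliva.

Equal areas do not imply f = 1, so measure leftover estradiol if completeness matters. The evidence behind the ranking is slim, and step 5 should be repeated for any new analyte, base or reagent. With the activated aryl fluoride MPDNP-F, for example, both amines promote the reaction.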